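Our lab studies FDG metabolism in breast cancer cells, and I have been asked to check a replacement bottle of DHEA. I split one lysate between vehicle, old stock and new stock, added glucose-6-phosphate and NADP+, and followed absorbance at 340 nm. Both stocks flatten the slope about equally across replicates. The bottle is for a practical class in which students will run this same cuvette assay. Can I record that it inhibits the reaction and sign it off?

Yes, you can. Take the initial linear slope of each trace and subtract the slope of a blank without substrate. Then calculate percentage inhibition as 100 × (1 − corrected DHEA slope / corrected vehicle slope). Provided the solvent concentrations match and the stocks agree within your usual scatter, the bottle is fit for the class.

There would be reason to hesitate if you were using these traces to predict what happens to FDG in living cells. DHEA can block glucose-6-phosphate oxidation yet boost FDG uptake and its oxidised products, even though knocking down glucose-6-phosphate dehydrogenase reduces those products. Support for that effect is slim and varies between laboratories, so anyone doing tracer work should check it in their own model with FDG-6-phosphate assays and individual enzyme knockdowns.

Your students, however, will use glucose-6-phosphate in a cuvette, exactly as you did. You have measured the very reaction you need to inhibit, and no conclusion is being carried over to another substrate or to intact cells. Write down the lot number, concentration and percentage inhibition, and sign it off.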